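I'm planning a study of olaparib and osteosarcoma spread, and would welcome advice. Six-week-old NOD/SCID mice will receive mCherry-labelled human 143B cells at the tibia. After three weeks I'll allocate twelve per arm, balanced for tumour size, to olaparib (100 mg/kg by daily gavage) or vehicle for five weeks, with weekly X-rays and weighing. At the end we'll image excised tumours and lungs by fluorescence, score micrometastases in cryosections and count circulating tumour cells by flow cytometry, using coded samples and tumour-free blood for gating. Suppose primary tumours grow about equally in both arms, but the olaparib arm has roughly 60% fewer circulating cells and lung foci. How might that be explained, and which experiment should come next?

The likeliest explanation is that olaparib reduces entry of tumour cells into the blood, or their survival there, without slowing primary growth. I would next run a tail-vein colonisation experiment.

Equal primary tumours argue against a simple difference in tumour burden, and the matching falls in circulating cells and lung foci suggest that fewer cells arriving could account for the whole effect. Could mCherry labelling have altered the line? It might shift baseline aggressiveness, but both arms receive the same labelled cells and are balanced after tumours establish. Those cells evidently grow and spread, so labelling does not explain the treatment difference.

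Inject equal cell numbers intravenously into olaparib-treated and vehicle-treated mice, bypassing escape from the tibia. Measure lung cells at about 24 hours and foci at two to three weeks, including an arm that starts olaparib after seeding. Equal colonisation would point to invasion or intravasation at the primary site. Fewer cells early would implicate survival in blood or lodging, while benefit from delayed treatment would indicate reduced outgrowth.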